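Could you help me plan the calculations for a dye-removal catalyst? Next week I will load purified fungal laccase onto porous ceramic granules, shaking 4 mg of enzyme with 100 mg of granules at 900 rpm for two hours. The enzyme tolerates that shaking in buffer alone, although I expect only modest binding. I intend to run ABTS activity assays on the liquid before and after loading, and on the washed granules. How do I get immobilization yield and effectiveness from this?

Add a protein assay, and build both figures on it. Agitation with a carrier can inactivate enzyme that never binds, and your plan would count that loss as attachment. Stability in buffer alone does not exclude this, because the granules were missing. With modest binding, the yield could come out about twice too high and the effectiveness about half its real value.

1. Sample the starting solution for total protein, P₀, in mg and total activity, A₀, in U. Set up replicate loadings.
2. Shake granules in enzyme-free buffer alongside them, and use that liquid as your protein blank.
3. After loading, pool each supernatant with its rinses. Measure protein and activity, and multiply by the pooled volume to obtain P₁ and A₁. Look for precipitate, since precipitated protein would pass as bound.
4. Assay the rinsed granules under the same ABTS conditions to get their total activity, A_obs.
5. Compare a₀ = A₀/P₀ with a₁ = A₁/P₁. Simply removing pure enzyme leaves the units per milligram unchanged, so a fall beyond replicate error indicates damage to the dissolved laccase.
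6. Report yield as (P₀ − P₁)/P₀ and effectiveness as A_obs/[(P₀ − P₁) × a₀].
7. If you also quote (A₀ − A₁)/A₀, call it the apparent yield. Use A_obs/(A₀ − A₁) for effectiveness only if a₁ matches a₀.
8. If specific activity has fallen, try slower shaking. Compare units per gram of granules before switching, because faster shaking may still give the more active catalyst.

This plan depends on your laccase being nearly pure. With crude culture liquid, selective binding could legitimately put activity yield above protein yield.

The evidence for the size of the error is narrow, and denaturation at the solid surface is only a suspected cause. Your ceramic may do little harm, and step 5 will tell you.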